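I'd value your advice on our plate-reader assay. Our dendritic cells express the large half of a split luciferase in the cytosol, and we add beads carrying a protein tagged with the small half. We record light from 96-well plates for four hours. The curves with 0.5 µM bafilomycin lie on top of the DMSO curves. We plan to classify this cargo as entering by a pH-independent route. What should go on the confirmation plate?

Give that plate a pH readout and a second neutralising agent. Your dose can leave phagosomes mildly acidic, which may be all the cargo needs, so overlapping curves argue only against a need for strong acidification. Experience elsewhere is mixed, and your own cells must settle it.

1. Set up sister wells with matched pHrodo beads, including untreated cells. Sample from the start through four hours by live-cell cytometry, keeping samples cold and excluding external beads by antibody staining.
2. Divide the fluorescence gained under bafilomycin by that gained under DMSO to estimate the remaining response. If calibration with ionophores in known buffers shows complete neutralisation throughout, my worry does not apply.
3. Titrate ammonium chloride to the lowest level that prevents any gain. Keep it in the luminescence wells throughout, beside both existing conditions.
4. Test the base on cells expressing both luciferase halves, so that dimming is not mistaken for blocked entry.

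Use your classification only if entry withstands both agents with neutrality confirmed. Loss with base alone leaves mild acidity plausible but unproven, since ammonium chloride also swells compartments and changes trafficking.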